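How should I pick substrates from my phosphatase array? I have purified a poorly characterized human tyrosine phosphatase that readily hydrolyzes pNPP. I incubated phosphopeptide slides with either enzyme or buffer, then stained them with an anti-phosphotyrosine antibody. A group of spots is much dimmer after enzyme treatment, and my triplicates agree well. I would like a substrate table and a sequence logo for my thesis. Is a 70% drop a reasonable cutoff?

Best answer: No cutoff alone establishes dephosphorylation. Spots also dim when bound enzyme blocks the antibody or a contaminant acts on the peptides. Both effects can be reproducible and sequence-selective, so your triplicates and pNPP activity exclude neither.

1. Run buffer, active enzyme and an equal concentration of catalytic mutant. For each well-stained peptide, calculate loss = 1 − (treated signal / buffer signal). An inactive mutant can give even more hits than active enzyme, although how often is unknown. Investigate shared hits instead of subtracting them, because cysteine mutants can trap real substrates.
2. Repeat with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Each should preserve signal. Both can also block active-site binding, so protection does not exclude masking.
3. Probe treated slides with an antibody against your enzyme. Staining at hit spots reveals retained protein.
4. Before phosphotyrosine staining, strip slides with 6 M and then 3 M urea for 20 minutes each, and wash with water. Treat buffer slides identically. Restored signal indicates masking, while persistent loss supports a chemical change.
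5. Test soluble versions of your top hits, a randomly chosen non-hit and a known substrate. Stop reactions at several times with 1% trifluoroacetic acid and quantify both peptide forms by HPLC. Hits should yield product and the non-hit should not. This step matters most, because it shows dephosphorylation directly.
6. Fit initial rates to v = kcat[E][S]/(KM + [S]), using concentrations spanning KM, and compare kcat/KM with related phosphatases. An array only ranks what you offered. If even the best peptide turns over poorly, use structural similarity to other enzymes to choose non-protein substrates, such as phosphorylated metabolites, to test.

Until then, label your table "candidate substrates showing reduced antibody signal" and treat the logo as provisional.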